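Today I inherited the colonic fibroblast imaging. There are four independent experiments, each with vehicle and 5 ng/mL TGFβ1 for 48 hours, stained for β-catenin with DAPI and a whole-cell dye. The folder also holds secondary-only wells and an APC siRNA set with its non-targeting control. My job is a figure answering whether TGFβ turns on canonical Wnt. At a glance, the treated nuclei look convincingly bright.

My first thought is to plot nuclear brightness, but what if the rest of the cell brightened just as much? TGFβ can fill a fibroblast with β-catenin without inducing Wnt transcription. Restaining for the "active" form wouldn't help, since that can climb too. I need to know whether the nucleus gained relative to its surroundings.

So I'll outline nuclei from DAPI and take the remaining dye-positive area as cytoplasm. For every cell I'll compute (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), with backgrounds from the secondary-only wells. Each experiment contributes one vehicle and TGFβ pair, and both compartment intensities go in the figure.

I'll look at the APC set first, because its ratio ought to rise. If TGFβ does likewise, that supports activation. Brighter cells with a steady or slightly lower ratio would mean only accumulation. Should spreading differ, I'll repeat the calculation with a perinuclear ring.

Not every lab sees the same response, so I'll request AXIN2 qPCR under matched serum before writing the legend.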